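Eagle staining is supposed to let an embryologist find the same neural stem cell in successive segments of a fly. I've learned that the thorax contains an extra Eagle-positive cell, exactly where the target sits in the abdomen. Matching by stain and location picks the wrong one.

I also read that CD4, used to identify T cells in mouse panels, labels most marginal zone B cells in rat spleen. Those get tallied as T cells. Both definitions fail on meeting a population that their authors hadn't allowed for.

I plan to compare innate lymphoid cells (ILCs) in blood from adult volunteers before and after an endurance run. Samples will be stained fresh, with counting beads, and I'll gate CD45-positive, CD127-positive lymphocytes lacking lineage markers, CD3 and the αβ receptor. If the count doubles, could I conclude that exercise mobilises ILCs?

I too would be naming cells from a checklist, so a change in any unrecognised match would be assigned to my target. Many T cells carry CD127, and they vastly outnumber ILCs. A few with little surface CD3 and receptor could produce the whole rise. For now, I could claim only that cells with this staining pattern increased.

In Rorc fate-mapping mice, apparent T cells can fill roughly 40–80% of the reporter-positive ILC gate despite CD3 and TCRβ exclusion, and the remedy is to exclude CD5-positive cells. For human blood, that is only grounds for suspicion. Some human ILCs express CD5, so copying the remedy blindly would repeat the rat mistake.

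I'll give CD5 a separate channel and sort both fractions at both times. I'll compare their receptor transcripts with T cell and non-T-cell controls, and test for receptor gene rearrangement, which transcripts alone don't prove. If the CD5-positive cells are T cells, I'll exclude them and see whether the rise survives.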